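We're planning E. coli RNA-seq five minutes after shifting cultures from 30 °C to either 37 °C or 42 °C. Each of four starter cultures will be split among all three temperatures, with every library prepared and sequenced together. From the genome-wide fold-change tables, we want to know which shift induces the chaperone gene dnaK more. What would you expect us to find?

Most people would worry about batch effects, but splitting the cultures and processing everything together deals with those.

A subtler concern is that fold change reflects a gene's customary range as well as the treatment. An extra contribution like that distorts comparisons when it differs between the things compared, as when motion-based cages exaggerate one drug's sleep benefit more than another's, probably by including quiet wakefulness. In your tables, wide-ranging genes may well outrank constrained ones for this reason.

However, you are comparing dnaK with itself. Its general variability is the same in both contrasts and cannot reverse their order. Expect stronger induction at 42 °C, the greater heat shock. Use the ordinary fold changes, and test 42 °C directly against 37 °C, pairing by starter culture.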